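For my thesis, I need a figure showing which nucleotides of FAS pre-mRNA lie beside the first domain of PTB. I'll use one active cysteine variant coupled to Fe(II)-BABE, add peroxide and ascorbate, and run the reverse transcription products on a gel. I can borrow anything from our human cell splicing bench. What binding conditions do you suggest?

Run purified components alongside a reaction supplemented with 9% HeLa nuclear extract, 1 mM ATP and 20 mM creatine phosphate. The purest mixture may not make the best figure, because PTB gives specific FAS cuts in dilute extract, reportedly with improved signal over background. The size of that gain is unknown, which is why you need both.

Keep RNA and conjugate concentrations identical. Normalize to unchanging bands, then divide by a mock-conjugated, cysteine-free control made in the same mixture. Use extract for your figure if the cuts are sharper against background across repeats, and otherwise stay with purified components.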